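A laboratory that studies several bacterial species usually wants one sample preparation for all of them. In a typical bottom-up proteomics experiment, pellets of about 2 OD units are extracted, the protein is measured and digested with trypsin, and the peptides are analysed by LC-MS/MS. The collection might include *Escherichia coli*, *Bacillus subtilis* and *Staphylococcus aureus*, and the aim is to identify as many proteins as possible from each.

Choose lysis by peptide identifications in each species. Neat trifluoroacetic acid (TFA; 50 µL, 5 minutes, 55 °C, then 450 µL of 2 M Tris base) rivals bead-beating for *E. coli* and *Bacillus*. In *S. aureus*, it can give only about a third as many peptides, even when every cell dies and protein yield looks normal.

For *S. aureus*, therefore, heat the pellet in 500 µL of 2% SDS for 10 minutes at 95 °C. Beat with 0.1 mm silica beads for three 45-second cycles at 6.5 m/s, resting 90 seconds between them. Centrifuge for 5 minutes at 10,000 × g, then take the supernatant through magnetic SP3 cleanup, reduction, alkylation and digestion.

Evidence for the deficit is narrow, and its size may vary with strain and growth phase. Before adopting TFA for any untested organism, split one culture and prepare it both ways in triplicate. Use equal peptide loads and identical acquisition, and disable match-between-runs, which can conceal losses. Compare fully cleaved peptides, precision and proteome coverage, and accept TFA if depth is comparable.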